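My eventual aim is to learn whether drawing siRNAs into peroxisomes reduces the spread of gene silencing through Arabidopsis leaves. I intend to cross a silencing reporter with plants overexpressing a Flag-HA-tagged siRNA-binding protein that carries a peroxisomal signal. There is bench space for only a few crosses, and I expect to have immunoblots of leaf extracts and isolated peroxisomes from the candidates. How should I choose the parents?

I should choose parents by RNA delivery before dropping any for a weak band. Such Arabidopsis fusions can deliver small RNA yet barely register in peroxisomes, even with a protein-specific antibody, despite abundant expression. Ranking the blots could therefore eliminate good parents.

I'll include a line lacking the signal, prepare peroxisomes in parallel with similar marker levels, and probe for an siRNA found in both lines' total RNA. I'll also load more for the fusion than for the marker. Candidates showing neither cargo nor protein remain unproven. Those delivering cargo only with the signal go into the crosses.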